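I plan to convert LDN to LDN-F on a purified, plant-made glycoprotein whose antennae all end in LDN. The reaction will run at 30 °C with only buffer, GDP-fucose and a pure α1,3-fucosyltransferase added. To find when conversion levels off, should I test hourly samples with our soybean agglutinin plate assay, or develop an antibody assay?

You would be crediting a lost signal to one product, which misleads whenever the loss has another route. Scoring rehydration as drink minus urine, for example, credits the body with water that left in stool.

The other route here would be antennae without GalNAc, the sugar your lectin binds. Inside plants, hybrid FucT9a abolishes binding while yielding much fucosylated GlcNAc and limited LDN-F. Schistosome FucTD and FucTE also suppress binding but give mostly LDN-F, so those products need direct analysis.

Your antennae, however, all start with GalNAc, and nothing in the tube removes it. Falling binding therefore reflects conversion. Use the agglutinin assay, with equal protein per well, and look for the plateau.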